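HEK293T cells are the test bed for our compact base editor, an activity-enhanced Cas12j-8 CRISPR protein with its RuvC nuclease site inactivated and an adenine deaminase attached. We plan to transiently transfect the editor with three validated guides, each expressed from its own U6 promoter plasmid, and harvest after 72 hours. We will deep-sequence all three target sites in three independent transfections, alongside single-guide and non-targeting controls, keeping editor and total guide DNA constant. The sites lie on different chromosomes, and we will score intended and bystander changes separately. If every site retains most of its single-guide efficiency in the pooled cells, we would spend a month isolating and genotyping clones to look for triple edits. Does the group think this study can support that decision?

Cas12j enzymes use their RuvC site to process guide precursors as well as to cut DNA, so inactivating it could leave a multi-guide array unseparated. Here, however, each guide is transcribed from its own U6 promoter and is already validated. Nothing has to be cut out of a shared transcript, so that concern does not apply.

The guides could still compete for editor, and with total guide DNA fixed, each gets a third of its single-guide dose. That is exactly the penalty our comparison measures, so good retention would tell us that dilution and competition together are tolerable. Editing three chromosomes also raises the thought of translocations, but those mainly need double-strand breaks, which an inactive nuclease carrying a deaminase should rarely cause.

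The remaining question is whether pooled sequencing says enough about individual cells, since it cannot link edits on different chromosomes. For the three edits to avoid one another, cells would have to receive or use mostly one guide each. Co-transfection generally delivers many plasmid copies together, and cells rich in editor tend to edit every site, so edits should coincide at least about as often as chance predicts. Multiplying the three frequencies therefore gives a reasonable, probably conservative estimate. For illustration, if 30 percent of cells carried a clean edit at each site, we would expect about three triple-edited clones per hundred, whereas 10 percent would give one per thousand. Clones edited on every allele would be rarer, particularly as HEK293T cells are roughly triploid. Our sequencing supplies the absolute allele frequencies, with bystanders scored separately, so we will have what we need to size the screen, and genotyping will establish which edits share a cell.

I am fairly confident that this study can support the decision, and we should run it as planned. It only has to show whether looking for triple edits is worth the month, and these measurements can do that.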